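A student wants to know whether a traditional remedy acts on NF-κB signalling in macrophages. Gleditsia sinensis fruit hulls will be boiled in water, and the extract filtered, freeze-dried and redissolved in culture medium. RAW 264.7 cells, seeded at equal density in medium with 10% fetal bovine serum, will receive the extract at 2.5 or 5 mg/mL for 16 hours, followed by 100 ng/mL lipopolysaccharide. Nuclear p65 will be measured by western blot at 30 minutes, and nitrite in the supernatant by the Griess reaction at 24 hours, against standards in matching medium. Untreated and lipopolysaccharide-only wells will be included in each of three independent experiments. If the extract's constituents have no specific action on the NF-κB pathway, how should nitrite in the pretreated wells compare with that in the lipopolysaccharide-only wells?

Gleditsia fruit hulls are a traditional soap, rich in triterpenoid saponins. Boiling water extracts these, filtration passes them, and freeze-drying concentrates them. Besides any signalling effect, they bind membrane cholesterol and permeabilise cells.

Even at a conservative rough estimate of 5–10% saponin, these doses supply 125–500 µg/mL, whereas lytic saponins commonly damage cells at tens of µg/mL or less. Serum binds some, but 10% is unlikely to cover that excess for 16 hours. Equal seeding will therefore not mean equal numbers of living cells when lipopolysaccharide arrives. Damaged cells would also give less nuclear p65, so the blot could falsely corroborate inhibition.

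Extract colour could affect the Griess reading, but standards in medium containing the extract largely correct this, and it is minor beside cell loss.

Nitrite should therefore be much lower in pretreated wells, probably near the untreated baseline at both doses, even without any specific action on NF-κB. The student should first run a viability series from roughly 1 µg/mL upward over the full 40 hours, using dye exclusion or ATP content, then repeat both readouts at doses preserving at least 90% viability, with extract-only wells included.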